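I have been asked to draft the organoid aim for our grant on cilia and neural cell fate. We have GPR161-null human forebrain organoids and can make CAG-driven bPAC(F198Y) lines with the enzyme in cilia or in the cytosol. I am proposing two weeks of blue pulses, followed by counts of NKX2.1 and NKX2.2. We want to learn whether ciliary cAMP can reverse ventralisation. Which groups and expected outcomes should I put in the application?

The obvious draft makes the lit cytosolic line my negative control and predicts that it stays ventral. But strong, prolonged bPAC activation reduces ventral progenitors in these organoids from the cytosol too, so that comparison could bury a real ciliary rescue.

I need dark cultures of each construct as its baseline. I also need the parent under identical light, because a cytosolic ventral fraction below the parent's shows that the line is active. We haven't demonstrated compartment specificity at this dose and duration, so I will propose two dorsalising treatments and frame the ciliary aim around sufficiency.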